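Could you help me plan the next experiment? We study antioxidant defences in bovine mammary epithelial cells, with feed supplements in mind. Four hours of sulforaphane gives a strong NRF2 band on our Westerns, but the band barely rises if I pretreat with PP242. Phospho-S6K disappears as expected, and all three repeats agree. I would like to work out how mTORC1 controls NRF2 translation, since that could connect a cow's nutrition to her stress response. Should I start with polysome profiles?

An NRF2 band grows when an activator slows the protein's destruction while synthesis continues. Because NRF2 turns over quickly and mTORC1 promotes translation, your explanation is tempting. However, needing new protein does not mean needing mTORC1, and PP242 has other targets. Losing phospho-S6K confirms that mTORC1 was inhibited without showing why NRF2 stayed low. An off-target effect would repeat just as faithfully.

In HEK293T cells, PP242 can prevent induction that survives Torin1, rapamycin and starvation. That evidence is limited to a few blots, without genetic confirmation, and other labs' results are mixed, so check your bovine cells before running polysomes.

1. Set up vehicle, PP242, Torin1, rapamycin, and serum and amino acid withdrawal, each with and without four hours of sulforaphane. Hold oxygen constant, since hypoxia can weaken induction. Torin1 is the crucial arm because it inhibits the same active site with different chemistry. Rapamycin spares much 4E-BP1 phosphorylation.

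2. Begin with 250 nM Torin1 and 20–100 nM rapamycin. Blot NRF2, a loading control, phospho-S6K and phospho-4E-BP1, plus phospho-AKT Ser473 if you will discuss mTORC2. Adjust PP242 and Torin1 until they suppress these phosphorylations equally.

3. For each condition, subtract normalized NRF2 without sulforaphane from normalized NRF2 with it. Test each difference directly against the vehicle difference.

4. If PP242 alone blocks induction, report a probable off-target effect. If Torin1 does too, mTOR is plausible and deserves genetic confirmation. For now, write that PP242 prevented induction, possibly independently of mTOR.

5. Only then locate the step. Apply 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without PP242. Normal accumulation argues against reduced synthesis. Weaker accumulation, like a loss of polysomes, would not tell you which target was responsible.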